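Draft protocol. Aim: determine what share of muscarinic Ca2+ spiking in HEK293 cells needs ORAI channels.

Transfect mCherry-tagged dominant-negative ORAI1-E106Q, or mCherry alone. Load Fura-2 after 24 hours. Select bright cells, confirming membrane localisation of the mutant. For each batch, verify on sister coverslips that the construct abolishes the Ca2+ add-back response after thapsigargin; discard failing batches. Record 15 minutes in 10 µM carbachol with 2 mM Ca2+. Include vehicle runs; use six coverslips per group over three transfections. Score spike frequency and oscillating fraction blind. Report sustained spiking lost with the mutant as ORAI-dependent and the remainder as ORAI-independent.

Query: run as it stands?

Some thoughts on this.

Could spiking fall for reasons unrelated to ORAI? Transfection stress and scoring bias could do it, but the mCherry control and blinding cover those reasonably. Vehicle runs cover spontaneous activity. mCherry also interferes little with Fura-2.

Does the mutant reach ORAI2 and ORAI3? It can, by joining them in mixed channels. Bright cells with membrane signal should be strongly inhibited. Still, some wholly native channels may remain after only 24 hours.

Would the add-back test reveal those survivors? Not necessarily. Fura-2 reports bulk calcium, which reflects entry minus removal. Pumps and buffers can hide a small influx, so a flat trace only puts entry below the detection limit.

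Could so little entry matter? I think it could. Carbachol spikes come mainly from ER release through IP3 receptors. Much of that calcium is pumped back into the store, and entry need only replace what the cell loses. Thapsigargin disables that recycling, so the validation never tests how far a trickle can go. A few native channels could support spiking while add-back looks abolished. Those cells would then be labelled ORAI-independent.

Would calcium-free medium settle it? No, because it removes every entry route together. Scoring only late spikes reduces the contribution of the initial store, but leaves the same ambiguity. I need cells with no ORAI channels to compare against.

So I would not run it with the present reporting rule. I see a substantial risk of underestimating ORAI dependence, though I cannot say by how much. Add ORAI1/2/3 triple-knockout cells and their parental line under the same recording conditions, with modest ORAI re-expression to check for clonal effects. Report the loss with E106Q as a lower bound, and call sustained spiking ORAI-independent only if it persists in the knockout.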